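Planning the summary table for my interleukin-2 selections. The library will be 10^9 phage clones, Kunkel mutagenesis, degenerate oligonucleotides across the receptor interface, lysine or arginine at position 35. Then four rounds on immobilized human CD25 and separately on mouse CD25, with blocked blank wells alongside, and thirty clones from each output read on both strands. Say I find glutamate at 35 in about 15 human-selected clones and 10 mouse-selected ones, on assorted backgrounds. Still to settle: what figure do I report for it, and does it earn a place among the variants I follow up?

Glutamate isn't in my design, so I first need to ask how it could get there. A single A-to-G change turns either lysine codon into a glutamate codon, which a synthesis or polymerase error could easily supply. Could the library simply have started out full of it? That would take a frequency of tens of percent, whereas errors at a particular base should run at very roughly one in a thousand or less. That still gives plenty of founders among 10^9 clones, but reaching a third to a half of the output requires enrichment of hundreds of times or more. Only a wrongly specified or mixed oligonucleotide would explain it otherwise, and sequencing some unselected clones would expose that. Reading both strands rules out miscalls, and the assorted backgrounds argue against one lucky clone taking over.

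I also have to consider what is being selected. Panning rewards how much folded interleukin-2 each phage displays as well as how tightly it binds. The same charge reversal winning on both receptors and on many backgrounds makes me suspect better folding, secretion or display. The blank wells address background sticking but cannot separate these from affinity. That limits what I call the advantage, though either kind would be worth having.

So I'll report K35E as observed, at about 15 of 30 clones (50%) on human CD25 and 10 of 30 (33%) on mouse CD25, marked as an unprogrammed substitution and with the number of distinct backgrounds alongside. Those counts don't establish a species preference. It earns a high place in the follow-up, where I'll put it alone on the wild-type background, measure display and secretion, and compare binding at equal amounts of protein before claiming any gain in affinity.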